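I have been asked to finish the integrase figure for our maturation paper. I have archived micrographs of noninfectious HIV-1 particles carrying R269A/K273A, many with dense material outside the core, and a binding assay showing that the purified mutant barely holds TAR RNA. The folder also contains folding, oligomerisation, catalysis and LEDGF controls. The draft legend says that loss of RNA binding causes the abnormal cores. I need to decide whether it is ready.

My legend assumes that RNA is the only partner lost. But these C-terminal domain (CTD) residues also bind the host protein INI1/SMARCB1, and R269A/K273A impairs both interactions about equally. Nothing in the folder could reveal that, since LEDGF binds elsewhere and a folded, active enzyme can still lack a surface contact.

I will purify His-SUMO-INI1 183–304 and run parallel Alpha assays of GST-CTD against it and biotinylated TAR. I need subsaturating concentrations and about 100 mM NaCl, because high salt weakens RNA binding while sparing INI1 binding. For each partner, retained binding is (mutant − background)/(wild type − background). W235F should keep both interactions and W235E should lose both. Reciprocal competition with wild-type CTD and a full-length pull-down will follow.

I can write "RNA-selective" only if INI1 binding stays near wild type, judged against W235F and replicate scatter. I expect it will not, and switching to K264A/K266A would bring the same problem. The micrographs can stay, but without independent evidence my legend should say only that this shared surface matters for core formation.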